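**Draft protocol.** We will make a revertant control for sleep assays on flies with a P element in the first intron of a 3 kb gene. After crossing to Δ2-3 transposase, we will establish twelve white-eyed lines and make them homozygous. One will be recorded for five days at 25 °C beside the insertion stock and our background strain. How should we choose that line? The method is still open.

**Comments.** This control is supposed to differ from its parent in just one respect, but it will be made by breaking a chromosome and letting the cell mend it. You choose where the break falls, but not how much DNA is rebuilt. Mistakes can probably be left beyond the join, where an inspection of the join won't find them.

Here transposase makes the break, and the tempting test is a few hundred bases of sequence across the empty site. Yet a P excision line with no remnant can carry an indel of a few bases 1–2 kb away. How often is unknown. The short test errs towards calling lines precise, and if a damaged control still slept abnormally, you might wrongly decide that the insertion had nothing to do with sleep.

Call a line precise only after reading the whole locus:

1. Extract DNA from homozygotes of lines with an intact insertion site.
2. Design overlapping amplicons covering at least 2 kb on each side, extended to include the entire transcript and promoter.
3. Sequence them all, even if their sizes look normal.
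4. Sequence the same region from the insertion stock and background strain, to identify existing polymorphisms.
5. Confirm any new change by independent PCR, and choose a control that matches the parental chromosome throughout, apart from loss of the element and its target duplication.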